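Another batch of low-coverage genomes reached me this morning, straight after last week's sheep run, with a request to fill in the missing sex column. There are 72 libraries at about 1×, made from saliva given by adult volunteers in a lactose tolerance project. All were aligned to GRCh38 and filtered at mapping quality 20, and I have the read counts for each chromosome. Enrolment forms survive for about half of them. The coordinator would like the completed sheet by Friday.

I should use the standard human cutoffs on Rx, the ratio of X to autosomal coverage, and get on with the job.

Those cutoffs cause trouble when the clusters fall well below theory. That happens in sheep aligned to Oar_v4.0, possibly because the assembly is incomplete, and it leaves ewes at around 0.74, short of the female threshold. There I would draw new limits from the observed clusters. These libraries, however, are modern human DNA on GRCh38. The conventional limits were made for this species, and its reference gives values close to 1.0 and 0.5. A depth of 1× supplies far more reads than the calculation needs.

First, I'll turn each chromosome's count into a density by dividing by its length. For each volunteer, I'll divide the X density by the density of each of the 22 autosomes and average the results to obtain Rx.

Next, I'll take the standard deviation of those 22 ratios and divide by √22 for the standard error. The confidence interval extends 1.96 standard errors on either side of Rx.

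Then I'll record XX wherever the entire interval lies above 0.80 and XY wherever it lies below 0.60. Any sample meeting neither condition goes down as undetermined.

After that, I'll make the usual quality control plot and compare my calls with the surviving forms. A disagreement will prompt a check of the tube labels and sample history. If an isolated sample sits away from both groups, I'll look at its read count and test for mixed DNA, keeping in mind that sex chromosome variation is also possible. I won't move a threshold to accommodate it.

Finally, I'll send the coordinator the sheet with Rx, its interval and the call for each sample, labelling the column as inferred genetic sex.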